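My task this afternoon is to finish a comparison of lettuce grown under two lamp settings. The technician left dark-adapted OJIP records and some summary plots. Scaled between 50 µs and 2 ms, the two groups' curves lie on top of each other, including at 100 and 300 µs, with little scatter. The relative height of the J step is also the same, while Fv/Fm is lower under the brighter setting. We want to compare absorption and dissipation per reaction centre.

Records like these arise when the ratio of starting to peak fluorescence changes while the early rise keeps its shape. Growth light sometimes changes that shape too, by altering excitation transfer between photosystem II units. Standard fluxes then carry a different bias in each group and need a curvature correction.

Here the scaled readings match at 100 and 300 µs, and so does the relative J level, VJ. Those three quantities fully determine the correction factor. It would therefore be equal in both groups and leave their ratios untouched, so I can proceed with the normal JIP-test.

Using fluorescence at 50 µs, 300 µs, 2 ms and the peak, I get trapping from TR/RC = 4(F300 − F50)/(FJ − F50) and yield from φ = 1 − F50/Fm. Absorption is (TR/RC)/φ, and subtracting trapping from absorption gives dissipation.

I will calculate these for each plant and compare the groups as usual. Since trapping matches, I should explain that higher absorption and dissipation follow arithmetically from the lower Fv/Fm and do not independently demonstrate a larger antenna.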